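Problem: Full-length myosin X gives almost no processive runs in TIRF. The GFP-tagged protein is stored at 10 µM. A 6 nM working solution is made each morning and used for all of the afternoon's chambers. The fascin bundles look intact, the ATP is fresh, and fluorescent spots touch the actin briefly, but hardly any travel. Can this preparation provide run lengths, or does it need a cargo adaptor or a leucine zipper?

Remedy: Stop making the working solution in advance. Leave the motor at 10 µM until a chamber is ready, dilute a little to 6 nM, and load immediately. Repeat for every chamber.

With a Kd near 0.6 µM, the stock is mostly dimeric, whereas an equilibrated working solution is about 98% monomer. Prompt loading can supply enough active dimers without an adaptor or zipper, even with many molecules autoinhibited. Slow dissociation is the probable but unproven reason, so check by comparing run counts from fresh and aged dilutions.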